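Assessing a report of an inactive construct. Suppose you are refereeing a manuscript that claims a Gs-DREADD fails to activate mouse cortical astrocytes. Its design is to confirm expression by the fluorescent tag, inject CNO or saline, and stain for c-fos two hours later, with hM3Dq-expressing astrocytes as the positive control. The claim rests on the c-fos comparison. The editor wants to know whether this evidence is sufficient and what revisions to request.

Absent c-fos is insufficient evidence that a Gs receptor has failed. In mouse AgRP neurons, a Gs-DREADD that drives days of feeding gives no detectable c-fos rise two hours after CNO, yet it raises phosphorylated CREB (pCREB). The Fos gene may need additional signals in those cells. Whether astrocytes behave likewise is something the authors must check. Their hM3Dq control shows that the stain works, but it cannot show that c-fos reports Gs signalling.

Request the following work.

1. Pilot both markers on adjacent sections from about three expressing mice given CNO and three given saline, with known positive tissue in each run. Treat pCREB as the leading candidate.

2. Score the percentage of receptor-positive astrocytes stained in each mouse, immunostaining the tag if it is dim.

3. Size the full comparison on the pilot difference and the variation between mice, without borrowing the hM3Dq effect. Include reporter-only mice given CNO.

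A receptor-dependent rise in pCREB would demonstrate signalling even with flat c-fos. Recommend major revision, and ask that the claim of failure be withdrawn unless further evidence supports it.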